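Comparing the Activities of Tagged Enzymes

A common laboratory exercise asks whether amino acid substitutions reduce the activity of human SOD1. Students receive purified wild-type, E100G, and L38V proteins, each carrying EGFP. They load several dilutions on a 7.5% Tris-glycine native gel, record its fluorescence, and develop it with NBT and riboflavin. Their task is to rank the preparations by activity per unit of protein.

The standard analysis divides each band's clearing by its fluorescence, and it fails when an untagged enzyme clears the same region. This happens in mouse cell lysates, where endogenous SOD1 migrates near SOD1-EGFP and a tdTomato fusion is needed instead.

These samples are purified proteins, so no mouse enzyme is present and EGFP is suitable. Select dilutions giving proportional responses in both images, subtract background, and calculate the ratio across a consistent set of fusion bands. Divide by the wild-type ratio from that gel, then rank the preparations.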